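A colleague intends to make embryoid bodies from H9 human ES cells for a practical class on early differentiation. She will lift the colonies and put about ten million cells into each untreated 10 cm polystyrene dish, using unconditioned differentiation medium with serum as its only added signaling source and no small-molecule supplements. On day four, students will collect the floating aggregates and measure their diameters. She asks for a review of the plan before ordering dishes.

The dishes are suitable, and the aggregates can be collected from the medium as she proposes.

There is a circumstance in which untreated polystyrene supports attached growth. Human ES cells seeded sparsely, at around 10,000 per cm², in fibroblast-conditioned medium with continuous 10 µM Y-27632 settle on it and renew themselves largely as individual cells. That is established for H1, and hands-on experience with H9 is similar. Someone using that recipe for a class on embryoid bodies would find the cells on the floor of the dish.

Her medium, however, is unconditioned and contains no ROCK inhibitor. She is also loading well over ten times that density. These are the standard conditions for embryoid body formation, in which the cells gather into floating aggregates and the plastic can be treated as nonadhesive. There is no reason to buy a special coating or add an attachment test.

She should order the ordinary untreated dishes, seed ten million cells in each, and have the students measure the aggregates on day four.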